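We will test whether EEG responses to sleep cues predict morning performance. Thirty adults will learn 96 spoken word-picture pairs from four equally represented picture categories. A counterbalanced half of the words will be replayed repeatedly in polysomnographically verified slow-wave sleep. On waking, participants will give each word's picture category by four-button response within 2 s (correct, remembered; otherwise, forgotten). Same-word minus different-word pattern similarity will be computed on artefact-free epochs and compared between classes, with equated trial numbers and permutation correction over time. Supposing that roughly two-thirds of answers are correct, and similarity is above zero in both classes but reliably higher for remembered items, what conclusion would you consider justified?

Let's start with what the similarity measures. Each spoken word has its own acoustic envelope, and the sleeping brain still responds to sound. With no memory reactivation at all, we would expect repeats of one word to resemble each other more than different words do. Above-zero similarity in forgotten items therefore needn't mean that a hidden memory survived.

Could sound also explain the difference between classes? It could contribute if acoustically distinctive words are consistently easier to learn, and better-learned words might also evoke steadier responses. Either would change the explanation while leaving the association real. We can probe the first by modelling word identity across participants.

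Now consider guessing. With four choices and two-thirds correct, roughly 56% of items are known and 11% are lucky guesses, so about one in six remembered items is mislabelled. The deadline also puts some slow memories among the forgotten. Both should mainly shrink the difference.

We can conclude that more consistent word-specific responses during slow-wave sleep predict successful, speeded category recall next morning, at the group level. That is compatible with reactivation, but does not show that the pictures were reinstated or that these responses strengthened memory. For those claims, we would need picture-specific patterns from waking to reappear in sleep, and a cued versus uncued benefit linked to them after accounting for pre-sleep learning.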